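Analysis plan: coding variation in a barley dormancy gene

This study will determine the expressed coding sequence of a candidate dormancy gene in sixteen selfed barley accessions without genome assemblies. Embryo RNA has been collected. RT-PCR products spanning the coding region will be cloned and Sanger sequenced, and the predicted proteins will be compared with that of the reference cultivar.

Every accession will be amplified from the start in two reactions, using non-overlapping 5′ UTR forward primers and a common 3′ UTR primer. A single reaction's majority is insufficient because, even in homozygotes, transcripts from duplicated first exons with different UTRs can amplify very unequally. Approximately twelve clones per reaction will be scored separately. One sequence will be accepted when both reactions support it and no alternative recurs, excluding splice variants. All other cases will undergo genomic sequencing, including the upstream region, to assign transcripts to copies or alleles. All confirmed forms will be reported.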